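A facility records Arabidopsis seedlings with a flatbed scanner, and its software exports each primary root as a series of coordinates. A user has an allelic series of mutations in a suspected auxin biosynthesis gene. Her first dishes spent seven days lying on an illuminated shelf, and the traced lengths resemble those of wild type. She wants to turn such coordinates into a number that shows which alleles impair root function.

Start with how a trace arises. A root extends near its tip, leaving a path that approximately records its successive growth directions. Divide that path into segments of length sᵢ, each at an angle θᵢ to gravity. Total length is L = Σsᵢ, and downward progress is D = Σsᵢ cos θᵢ.

Their ratio, D/L, is the vertical growth index, the length-weighted mean of cos θ. It equals one for straight downward growth and falls with wandering. Length alone discards this information.

On a horizontal plate, however, gravity is perpendicular to the scanned surface, so neither image axis points down. There is also a larger, biological obstacle: weak auxin deficiency may produce little damage there, and no calculation can recover a defect that never developed. On vertical plates given three dark days and then four light days, even mild wei8 (taa1) shows the impaired gravitropism and meristem degeneration usually associated with wei8 tar2. This amplification cannot be derived, since its mechanism is unknown.

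The procedure follows from these points.

1. Sow wild type, wei8 and every allele on replicate plates of MS with 1% sucrose and about 1% agar.
2. Stratify for three days at 4°C, then give two hours of light.
3. Keep the plates vertical at about 22°C through three days of darkness and four of continuous light.
4. Mark the downward direction and scan without disturbing the roots. With y increasing downward, calculate (y at tip − y at base)/L.
5. Use propidium iodide and confocal microscopy to record meristem size and the fraction degenerated.
6. Verify that wei8 clearly differs from wild type. Otherwise, test orientations and schedules on these controls and adopt the most discriminating combination.

That check matters because the enhancement rests largely on images of one mutant. Report orientation and lighting, and confirm low-scoring alleles by auxin measurement or rescue, since faulty transport or signaling also lowers D/L.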